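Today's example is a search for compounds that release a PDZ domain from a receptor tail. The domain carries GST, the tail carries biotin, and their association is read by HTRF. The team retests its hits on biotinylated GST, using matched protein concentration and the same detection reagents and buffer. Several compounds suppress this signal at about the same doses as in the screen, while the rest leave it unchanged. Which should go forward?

Ask yourselves what the control is made of. When it is the target carrying both tags, real binders may lower its signal, and you hold those hits until you have run the tags alone. Here, though, the protein is simply biotinylated GST. It contains neither partner nor any close relative, so binding to the PDZ domain or the tail cannot explain the drop. The ordinary reading is right. Reject the compounds that suppress both signals at similar doses, and take the rest into direct binding measurements and tests on the native complex.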